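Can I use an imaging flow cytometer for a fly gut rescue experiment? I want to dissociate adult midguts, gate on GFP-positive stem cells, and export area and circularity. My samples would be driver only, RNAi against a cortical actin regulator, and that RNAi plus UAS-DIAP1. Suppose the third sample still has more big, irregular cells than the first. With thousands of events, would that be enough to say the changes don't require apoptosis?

No. More events will sharpen the difference without telling you which transgene produced it. You need a fourth tube, from flies expressing DIAP1 without the RNAi.

In the intact gut, DIAP1 alone gives larger stem cells, and larger cells have more convoluted outlines with or without it. The enlargement is known for one line with esgSu(H), in posterior midguts of mated females at 29°C. Your stock and dissociated cells may behave differently, which the extra tube lets you see.

1. Cross the exact DIAP1 line used in your rescue to the same driver. Induce all four genotypes together at the same age.

2. Dissociate and run them in the same session, with identical gates and masks. Repeat with independent preparations.

3. Overlay the area distributions for DIAP1 only and driver only. If large cells make up more of the DIAP1 sample, your line has moved the starting point.

4. Compare RNAi with driver only to define the phenotype, then RNAi plus DIAP1 with DIAP1 only to test whether it persists. Extra enlargement in that second comparison supports persistence. If both tubes are enlarged about equally, you can't tell whether the RNAi effect remains or DIAP1 has removed it and contributed its own.

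5. Plot circularity against area, and compare genotypes within a shared area gate. Otherwise, a different mix of sizes could look like either a lasting shape defect or a rescue. Similar deformation in comparably sized RNAi cells with and without DIAP1, beyond that with DIAP1 alone, would suggest that apoptosis isn't its main cause.

6. Export circularity for all the stem cells too, because the area gate may cut away some of the real phenotype.

Book the cytometer for a day when you can bring all four genotypes.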